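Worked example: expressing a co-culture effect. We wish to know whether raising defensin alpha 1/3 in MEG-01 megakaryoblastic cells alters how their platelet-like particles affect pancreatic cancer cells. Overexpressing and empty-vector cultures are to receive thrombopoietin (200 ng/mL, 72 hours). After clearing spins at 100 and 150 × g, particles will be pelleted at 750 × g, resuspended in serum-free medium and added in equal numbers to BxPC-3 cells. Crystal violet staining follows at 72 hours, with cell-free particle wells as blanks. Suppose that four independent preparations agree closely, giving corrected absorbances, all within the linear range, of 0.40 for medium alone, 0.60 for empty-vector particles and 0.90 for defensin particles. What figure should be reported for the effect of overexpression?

If this figure were wrong despite clean blanks, the likeliest cause would be material that stays in the well only when BxPC-3 cells are present. Crystal violet stains any retained biomass, so particles bound to cancer cells could count while those in blank wells wash away. However, the extra retained defensin particles would have to contribute 0.30 absorbance units, three quarters of the signal from the entire untreated culture. That is unlikely for small fragments added in equal numbers and then washed.

Intact MEG-01 cells could also carry over, but your two clearing spins should remove most, survivors should grow poorly without serum, and those sticking to plastic would register in the blanks. You would need a large, defensin-specific carryover in all four preparations, and nothing suggests that.

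The comparison that isolates overexpression is with empty-vector particles, which share the thrombopoietin treatment and handling. Report 0.90/0.60, a 1.5-fold or 50% increase in crystal violet signal, representing adherent BxPC-3 biomass at 72 hours. The 2.25-fold value against medium alone also includes the effect of the particles themselves.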